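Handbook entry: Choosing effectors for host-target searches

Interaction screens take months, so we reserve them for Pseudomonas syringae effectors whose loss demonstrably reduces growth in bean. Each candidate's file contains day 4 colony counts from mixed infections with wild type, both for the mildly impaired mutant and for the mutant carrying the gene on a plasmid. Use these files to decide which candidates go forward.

1. **Keep candidates that lack early rescue.** Even native-promoter plasmids can restore fitness long after the defect appears.
2. **Repeat both competitions into the late plateau.** At 5 × 10⁴ CFU/ml, sample days 4, 7 and 14, preselecting day 14 as decisive, to catch delayed rescue.
3. **Calculate log[(test/wild type recovered) ÷ (test/wild type inoculated)].** This corrects for unequal inputs.
4. **Advance candidates whose complemented strain significantly outperforms a still-attenuated mutant.** That ties the defect to the gene.

Few effectors support this schedule, so inspect each candidate's time course.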